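Splitting an essential yeast gene between two plasmids is meant to reveal how its protein works in pieces. When the pieces overlap and the cells grow poorly, however, full-length protein can return overnight in rich medium. Recombination probably produces healthy cells that overtake the others.

Cloning a phage-defence operon is meant to supply working copies, but some bacterial hosts return only damaged ones, possibly because the active system harms them. In each case, shedding the intended state seems to be rewarded with more descendants.

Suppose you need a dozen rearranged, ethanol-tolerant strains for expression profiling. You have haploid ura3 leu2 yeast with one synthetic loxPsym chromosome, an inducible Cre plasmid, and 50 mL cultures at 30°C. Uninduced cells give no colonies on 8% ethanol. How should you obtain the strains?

These cells must also multiply after a costly change, so any that dodge it stand to gain.

| Case | Burden | Possible winner |
|---|---|---|
| Split gene | Fragmented protein | Cell with rebuilt gene |
| Operon | Active defence | Cell with broken copy |
| Cre induction | Recombination | Cell escaping Cre |

A dozen colonies picked from ethanol alone might include only three to five rearranged strains. The blank control demonstrates dependence on induction and nothing more, and why unrearranged colonies share that dependence is unknown.

Selecting plasmid markers helps with the split gene, but retaining a Cre plasmid doesn't show that Cre acted. Use a cassette that Cre heritably inverts from Ura+ to Leu+, and plate on leucine-free medium with just enough ethanol to block the parent. Measure the rearranged fraction among random picks by PCR across loxPsym sites and sequencing of some negatives, then profile twelve confirmed strains.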